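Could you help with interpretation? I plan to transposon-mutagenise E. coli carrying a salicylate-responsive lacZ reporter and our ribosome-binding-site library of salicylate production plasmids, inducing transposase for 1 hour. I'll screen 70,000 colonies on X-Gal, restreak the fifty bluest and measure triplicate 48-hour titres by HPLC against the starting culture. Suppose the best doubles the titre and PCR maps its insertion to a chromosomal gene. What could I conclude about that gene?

The detail that matters is that your starting culture carries a library of production plasmids. Each colony inherits a particular ribosome-binding-site variant as well as an insertion, and your screen selects on both.

A new plasmid mutation during one hour of transposase induction would be comparatively rare, but no new mutation is needed here. Ribosome-binding-site variants can differ in expression by orders of magnitude, and the fifty bluest of 70,000 colonies will probably be enriched for the best producers. One of those could easily give twice the titre of the mixed culture while carrying an irrelevant insertion. Restreaking and triplicate HPLC would confirm the clone's performance without separating the causes.

You therefore cannot yet conclude that the gene affects salicylate production. Sequence the winner's plasmid and put it into the unmutagenised reporter strain. Then move the insertion into a clean background by P1 transduction and compare titres with and without it, using one identical plasmid. If the gain follows the insertion and complementation reverses it, you can credit loss of that gene.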